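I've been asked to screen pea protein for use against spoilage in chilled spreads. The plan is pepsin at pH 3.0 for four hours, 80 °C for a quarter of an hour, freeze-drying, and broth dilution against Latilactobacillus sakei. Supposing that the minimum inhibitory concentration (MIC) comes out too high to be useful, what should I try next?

My instinct is to change enzymes, but I would never have seen this digest's activity before it was heated. Conventional temperature steps get treated as neutral, although the structures in a sample differ in what they can withstand.

I'm reminded of dye-labelled EF-Tu, a protein whose shape is read by fluorescence. Freezing and thawing sometimes makes it appear more compact, for unknown reasons. That is a false signal and mine would be a missing one, but both call for an untreated reference.

If the hot step spoils active pea fragments, I'll overestimate the MIC and abandon a worthwhile protein. I don't know that it does. I do know that heat inactivation of pepsin can leave a lactoferrin digest some twentyfold less antibacterial than a pH stop, and that having a heat-stable peptide, lactoferricin, doesn't protect the whole mixture.

So I'll repeat the same digestion and divide it. One half gets heated, and the other gets 1 M NaOH, slowly, until it settles at pH 8.0. After matching pH and salt, I'll assay both beside an enzyme blank. A fourfold or larger advantage for the unheated half, across separate digests, would implicate heating. I'll change enzymes only if that half disappoints too.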